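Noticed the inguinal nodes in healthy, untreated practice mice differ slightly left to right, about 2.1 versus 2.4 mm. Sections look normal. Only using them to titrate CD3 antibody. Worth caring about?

No, that's normal variation. Left and right inguinal nodes are rarely identical, and 0.3 mm is easily explained by a little attached fat, orientation or the plane of the section. With healthy mice and normal histology, either side is fine for titrating CD3.

If you're titrating on sections, use consecutive ones from the same node with a good amount of paracortex, since how much T cell zone you cut through matters far more than node size. Try about five twofold dilutions around the supplier's recommendation, plus a no-primary control, all imaged at the same exposure. Choose the most dilute one that gives crisp membrane staining in the paracortex while the follicles stay mostly dark. A few positive cells within follicles are real T cells.

If it's for flow, pool both sides, keep the cell number and staining volume constant, and choose the lowest concentration on the stain index plateau.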